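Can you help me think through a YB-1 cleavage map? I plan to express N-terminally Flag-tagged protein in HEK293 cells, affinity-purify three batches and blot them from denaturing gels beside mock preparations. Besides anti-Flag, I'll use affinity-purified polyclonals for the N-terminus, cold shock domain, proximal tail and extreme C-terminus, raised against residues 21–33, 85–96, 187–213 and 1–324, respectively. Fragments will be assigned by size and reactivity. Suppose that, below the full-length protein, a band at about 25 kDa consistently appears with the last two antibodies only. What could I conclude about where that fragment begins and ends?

The tempting reading is a fragment running from somewhere after the cold shock domain epitope to the end of the protein, but look at the immunogen for your fourth antibody. Residues 1–324 are the whole of YB-1. Unless that polyclonal was purified on a C-terminal peptide or has been mapped there, it could recognise epitopes anywhere, including the same region as your 187–213 antibody. A fragment missing dozens of C-terminal residues could give exactly your pattern. If 1–324 is a typo, check the datasheet, because the endpoint assignment depends on it.

Size won't rescue that assignment. YB-1 is about 36 kDa but runs near 50 kDa, and its fragments needn't shift proportionally. A 25 kDa band might contain roughly 160 to 225 residues, which fits either an internal piece starting near residue 100 or a later-starting piece that reaches 324.

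You might also wonder why a Flag-negative fragment survives Flag purification. That is quite plausible, since YB-1 self-associates and binds RNA, and cleavage can occur after capture. Absence from the mock and recognition by two antibodies would support its identity, though they wouldn't show that it was cut inside the cell.

You could conclude that this is probably an N-terminally truncated YB-1 fragment containing at least part of residues 187–213. It probably begins within or after 85–96 and before the end of 187–213, provided the negative antibodies detect comparable amounts of full-length protein. Its C-terminal end remains undetermined, so you couldn't claim that it reaches 324 or comes from a single cut. To settle that, use an antibody against the last 15 or so residues, or add a C-terminal tag. For exact boundaries, use N-terminal sequencing and mass spectrometry of the band, with a protease besides trypsin because the tail is so rich in arginine.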